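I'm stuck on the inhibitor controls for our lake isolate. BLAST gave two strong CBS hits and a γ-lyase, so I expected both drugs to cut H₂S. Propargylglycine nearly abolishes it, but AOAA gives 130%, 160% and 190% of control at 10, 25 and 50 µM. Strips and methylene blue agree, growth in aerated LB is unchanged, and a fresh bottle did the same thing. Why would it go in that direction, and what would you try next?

Most likely your two CBS hits are really cysteine synthases, CysK and CysM, which closely resemble CBS but normally consume sulfide by combining it with O-acetylserine. Your assays measure production minus consumption, and these enzymes use PLP, the cofactor AOAA attacks. If the γ-lyase keeps making H₂S while AOAA blocks its reuse, more escapes. This can happen even in LB and at doses as low as yours. AOAA inhibits many PLP enzymes, though, so CysK as the target needs confirming. It could also be sparing cysteine from competing reactions or, less likely, inducing the lyase. With two assays, two bottles and normal growth, I'd treat the increase as real.

First, search both hits against Swiss-Prot and run InterProScan. A protein of about 300 to 330 residues with a CysK or CysM assignment supports this explanation, although some true bacterial CBS enzymes are also short. Then try these, in order:

- Test sulfide consumption. Pretreat washed cells with enough propargylglycine to stop production, then add about 50 µM sulfide and 1 mM O-acetylserine, with and without 50 µM AOAA. Follow methylene blue for 30 to 60 minutes. Slower removal with AOAA supports a blocked sink.
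- If your isolate is tractable, delete the candidates, starting with cysK. If CysK is the sink AOAA blocks, the mutant should release more H₂S, AOAA should add little on top, and complementation should reverse the rise.
- Test competition for cysteine. Compare AOAA's effect at roughly 0.1 and 2 mM cysteine. If it spares substrate, the boost should shrink when cysteine is plentiful.
- Test induction. Grow cells with and without AOAA, wash them, and assay lysates with cysteine and PLP at equal protein. Higher activity after growth in AOAA suggests more enzyme.

Include both drugs together in your usual assay, too. If propargylglycine removes the extra H₂S, it probably comes through the same lyase route. Use sealed vials with matched headspace and cell-free sulfide controls, since losses to air can swamp uptake, and make the O-acetylserine fresh because it rearranges at neutral pH and above.

If the results stay ambiguous, express the candidates individually in E. coli. Rescue of a cysK cysM double mutant on sulfate minimal medium would demonstrate cysteine synthase activity. Meanwhile, keep propargylglycine as your working inhibitor and don't use AOAA alone as evidence for or against CBS.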